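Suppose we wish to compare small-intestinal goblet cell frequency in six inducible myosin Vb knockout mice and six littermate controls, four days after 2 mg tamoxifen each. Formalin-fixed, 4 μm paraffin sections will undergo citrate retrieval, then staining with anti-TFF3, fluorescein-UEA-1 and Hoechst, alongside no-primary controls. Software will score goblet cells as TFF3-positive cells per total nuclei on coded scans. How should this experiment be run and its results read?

The first consideration is the denominator. Myosin Vb loss shortens villi and lengthens crypts, so the mixture of cells in a section changes. If non-epithelial nuclei rose from roughly 30 to 40 percent of the total, apparent goblet frequency would fall by about 14 percent without any epithelial change. This could explain a small difference but hardly a halving, and it is readily handled by outlining the epithelium on the same scans.

A trafficking defect might also alter TFF3 storage, making goblet cells harder to detect. To change the count, however, cells would have to fall below the detection threshold, and an abundant granule protein should usually remain visible despite some redistribution. UEA-1 provides a useful check: numerous goblet-shaped, lectin-positive cells lacking TFF3 would indicate marker loss. It should not define the count, because it also binds Paneth cells and other fucosylated material.

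The experiment can proceed as planned. Both groups should receive tamoxifen, with knockout confirmed and matching intestinal segments collected on day four, fixed alike and stained together. Well-oriented regions should be scored with one threshold, assigning TFF3 signal to individual cells, excluding luminal mucus and checking a subset manually. Each mouse supplies one value per segment, giving six against six. TFF3-positive cells per total nuclei should be accompanied by epithelial-only crypt and villus frequencies. A consistent difference can be read as altered goblet cell frequency, while one that disappears within compartments reflects altered tissue architecture. Neither result alone establishes a change in secretion or lineage commitment.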